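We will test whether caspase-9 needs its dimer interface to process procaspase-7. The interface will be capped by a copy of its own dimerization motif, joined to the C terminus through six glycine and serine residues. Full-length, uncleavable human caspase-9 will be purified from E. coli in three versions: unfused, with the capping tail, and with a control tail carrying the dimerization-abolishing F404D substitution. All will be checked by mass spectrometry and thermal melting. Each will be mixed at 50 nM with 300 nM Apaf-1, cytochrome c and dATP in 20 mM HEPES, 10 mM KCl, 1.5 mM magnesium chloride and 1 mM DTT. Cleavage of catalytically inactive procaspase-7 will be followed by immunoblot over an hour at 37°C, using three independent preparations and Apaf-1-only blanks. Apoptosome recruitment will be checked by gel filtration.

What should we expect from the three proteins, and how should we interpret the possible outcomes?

Every interpretation here depends on the control tail being unable to bind, so I should ask what supports that. F404D prevents two separate molecules from pairing when both carry the defect. The control instead presents one altered motif to a normal interface, at a local concentration that might be millimolar. The tethering that makes a short cap effective could therefore rescue a much weakened one. Whether it does is uncertain, and none of the planned quality checks measures it.

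I would expect cleavage by the unfused enzyme, inhibition by the native tail if it covers a required surface, and anything from full activity to none with the F404D tail. Two inhibited fusions would thus not establish an artefact.

Judge specificity against a fourth protein whose motif is scrambled to displace its key contacts, using the same linker and apoptosome reaction. Normal cleavage with that tail, alongside a blocked native fusion, supports a need for the interface. If the scramble also inhibits, test the linker alone before blaming the fusion.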